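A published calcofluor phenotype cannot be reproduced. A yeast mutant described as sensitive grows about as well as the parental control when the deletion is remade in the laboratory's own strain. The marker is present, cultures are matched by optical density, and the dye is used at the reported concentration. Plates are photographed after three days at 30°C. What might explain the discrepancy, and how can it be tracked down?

My best bet is strain background, provided the new deletion is correct. Calcofluor sensitivity varies considerably among laboratory strains, so the published dose may be too low to reveal the defect in yours. These are the causes I would consider, in order.

- The background shifts or masks the phenotype. S288C and W303, for example, differ at SSD1, which affects wall integrity. Try 0, 10, 25, 50 and 100 µg/mL, going higher if needed, until the parent begins to suffer.
- The effective dose is lower than reported. Calcofluor is light sensitive and precipitates in acidic media, especially unbuffered synthetic medium. Match the published medium, buffer to pH 6 with 50 mM MES, add fresh stock at about 55°C and keep plates dark. Check whether your stock is powder or a dilute staining solution.
- Scoring hides the difference. Heavy spots can catch up by day three, so spot tenfold dilutions of log-phase cells from an OD600 of 0.5 and photograph daily.
- The gene is still present. A marker can integrate elsewhere, or a second copy can survive. Check both junctions by PCR and confirm that an internal ORF product is absent, using the parent as a positive control.
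- One strain carries a second mutation. Yours may have a suppressor, or the published phenotype may come from an unrelated lesion. Test three independent deletion isolates, and check whether the wild-type gene complements the original mutant.

The quickest discriminator is to request the published mutant and its parent and spot them beside your pair, with a known sensitive strain such as gas1Δ. Run the PCR while you wait. If the sensitive control grows well, fix the plates. If only the published mutant is sensitive and complementation rescues it, suspect background or a suppressor. If complementation fails, suspect a secondary mutation or an effect on a neighboring gene.

Should it remain unclear, remake the deletion in the authors' parent, or backcross their mutant and see whether sensitivity segregates with the marker.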